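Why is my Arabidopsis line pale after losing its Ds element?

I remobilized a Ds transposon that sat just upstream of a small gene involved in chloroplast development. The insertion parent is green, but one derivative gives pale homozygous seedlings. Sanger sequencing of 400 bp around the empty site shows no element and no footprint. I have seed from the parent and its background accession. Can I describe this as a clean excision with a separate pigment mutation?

Best answer: So far you have only shown that those 400 bases are intact. In Drosophila, P-element excision lines with clean empty sites can have very small indels a kilobase or two away. The evidence there is limited, and I cannot say that Ds behaves likewise, but you can readily check your plant.

Take DNA from pale seedlings, the insertion parent and the background accession. Amplify overlapping pieces extending at least 2 kb in both directions, going further as needed to take in the full gene and promoter. Send every piece for sequencing, since losing a couple of bases will not visibly shift an agarose band. The parent is your key comparison, because differences from the published genome may predate the excision. Repeat the PCR for anything found only in the pale line.

Then cross to an independent loss-of-function allele, if one exists, and try rescue with a wild-type transgene. Ds can reinsert, so a mutation elsewhere remains plausible. For now, write that the empty site is intact and the cause of the pallor is undetermined.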